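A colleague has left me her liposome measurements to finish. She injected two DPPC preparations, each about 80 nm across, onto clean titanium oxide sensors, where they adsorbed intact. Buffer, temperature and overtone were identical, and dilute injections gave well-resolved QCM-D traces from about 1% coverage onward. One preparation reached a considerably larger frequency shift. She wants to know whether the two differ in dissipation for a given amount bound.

Does the unequal loading call for special treatment? With vesicles raised on tethers, I would worry, since their acoustic ratio has no reachable dilute limit and needs a power-law comparison. Hers rest on the oxide itself, with no linker underneath, so I can use the standard extrapolation.

I'll take baselines just before injection and plot ΔD/|Δf| against |Δf|. Keeping only clean points below roughly 5% coverage, where frequency still responds proportionally, I'll extend a linear fit to zero. She'll get the two intercepts, along with their uncertainties and fitting ranges.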